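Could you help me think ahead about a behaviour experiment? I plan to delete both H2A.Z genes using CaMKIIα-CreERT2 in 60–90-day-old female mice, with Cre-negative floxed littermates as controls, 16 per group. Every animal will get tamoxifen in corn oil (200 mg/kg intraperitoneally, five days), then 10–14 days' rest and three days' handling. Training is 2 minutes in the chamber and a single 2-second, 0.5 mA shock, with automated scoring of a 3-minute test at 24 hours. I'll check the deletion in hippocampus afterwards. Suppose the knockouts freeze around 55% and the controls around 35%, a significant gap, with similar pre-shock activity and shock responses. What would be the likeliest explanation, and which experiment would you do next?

CreERT2 stays outside the nucleus until tamoxifen metabolites bind it. It then makes a permanent deletion, here mainly in excitatory forebrain neurons, while the drug clears over the following days. Your mice therefore develop with normal H2A.Z and lose it as adults. Freezing on return to the chamber measures their memory of the context–shock association.

Tamoxifen also acts on native estrogen receptors, which could influence fear memory in females. However, both groups receive the same dose, and training comes roughly two weeks after the last injection, when little should remain. Any lingering hormonal shift is shared. Nor has it hidden the effect, since you have a 20-point gap with both groups well clear of floor and ceiling. Treating the controls is the right design.

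Provided the deletion is confirmed, the likeliest explanation is that H2A.Z in these neurons normally restrains contextual fear memory, so removing it strengthens learning from a weak, single shock. Similar baseline activity and shock responses argue against simple inactivity or greater pain sensitivity.

Next, I would ask which stage of memory changes. Train fresh cohorts identically and test one at about an hour and another at 24 hours, including tamoxifen-treated Cre-positive mice without floxed alleles as the usual driver control. Equal early freezing followed by greater knockout freezing at 24 hours would point to enhanced consolidation, whereas a gap already present at one hour would favour stronger initial learning.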